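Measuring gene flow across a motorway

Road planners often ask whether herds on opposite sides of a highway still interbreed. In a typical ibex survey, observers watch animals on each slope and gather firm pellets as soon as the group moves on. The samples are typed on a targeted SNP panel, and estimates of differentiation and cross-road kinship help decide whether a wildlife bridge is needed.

Wash each pellet at the collection site by shaking it, intact, in the extraction kit's initial volume of lysis buffer. Agitation is what frees the surface cells. Throw away the pellet, freeze the buffer promptly at −20°C, and extract it directly within a month.

Pellets frozen dry and shaved afterwards may yield only about a third of the panel. Quality filters then remove animals and markers, obscuring relatives across the road. Washes can yield most loci. Because support comes from a single species, confirm completeness and repeatability on replicate ibex pellets beforehand.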